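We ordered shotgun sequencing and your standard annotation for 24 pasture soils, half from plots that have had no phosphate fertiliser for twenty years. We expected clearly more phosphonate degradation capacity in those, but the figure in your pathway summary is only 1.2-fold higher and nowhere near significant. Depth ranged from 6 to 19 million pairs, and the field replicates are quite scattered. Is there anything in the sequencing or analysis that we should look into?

Yes, the first thing to check is the pathway summary, which can dilute a real difference by pooling genes with different roles. Phosphate scarcity is expected to favour C-P lyase, whereas other phosphonate pathways also supply carbon or nitrogen and may not respond. Look separately at phnX, phnA and each of the C-P lyase genes phnI, phnJ and phnM, leaving out transporters and biosynthesis genes.

Next, check the normalisation and counts. Use unassembled reads, since soil assembles poorly at these depths, and express each gene relative to single-copy genes, correcting for length. The threefold depth range is manageable unless it tracks treatment or batch. If the genes have only tens of reads per sample and the shallow libraries scatter most, deeper sequencing or qPCR could help. If they have hundreds, the scatter is probably field variation, and more reads will add little.

The three lyase genes should agree in abundance, taxonomy and trend, allowing for extra phnM copies. Even a standard marker like phnJ can run severalfold above its partners and flatten a real contrast. False short-read matches are the likely cause, though sparse references could also undercount the others. If they disagree, tighten the identity cutoff and recount using lineages supported by all three.

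Test the raw counts with a negative binomial model, using log single-copy gene counts as an offset and accounting for blocks and repeated cores within plots. The confidence interval will show whether a large effect remains plausible.

The small difference may also be real. Compare Olsen P and pH between treatments, along with pstS and phoD as supporting indicators, because legacy phosphorus can last for decades. Microbes can also respond by expressing genes they already carry. If available phosphorus differs clearly but the lyase genes don't, measure their transcripts or run a methylphosphonate incubation, following methane production.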